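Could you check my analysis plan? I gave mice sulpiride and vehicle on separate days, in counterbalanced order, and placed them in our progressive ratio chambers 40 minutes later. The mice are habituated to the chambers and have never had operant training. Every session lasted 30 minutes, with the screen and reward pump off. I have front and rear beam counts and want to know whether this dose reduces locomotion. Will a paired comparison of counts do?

Yes, it will. Motor effects get overlooked in these chambers when movement is judged from well-trained, cued behaviour, such as working for rewards or collecting them. Those actions can survive dopamine blockade that already suppresses spontaneous movement. Your mice have no trained response, and your outcome is spontaneous movement itself, so you can read it at face value.

First, check the records for blocked or failed beams. Then subtract each mouse's vehicle count from its sulpiride count, keeping front and rear separate. Raw counts are fine because all sessions were the same length.

Plot those differences and run a paired t test for each beam if they look roughly normal, allowing for the two comparisons. Check for an order effect too, since exploration often declines with repeated visits. Report the mean changes with confidence intervals.

A clear fall at both beams supports reduced locomotion, although it does not prove that the drug acted in the brain. Narrow intervals around zero support little or no locomotor effect at this dose and delay.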